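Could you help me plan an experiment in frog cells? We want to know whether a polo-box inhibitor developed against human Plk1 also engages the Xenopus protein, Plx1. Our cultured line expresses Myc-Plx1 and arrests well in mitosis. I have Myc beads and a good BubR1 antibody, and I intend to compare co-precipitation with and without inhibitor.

First, mutate an inhibitor-contacting residue and verify in vitro that Plx1 resists inhibition yet binds phosphopeptide. Run both baits, because losses from the mutant expose indirect effects. BubR1 recovery could halve without displacement, probably through reduced Cdk1 priming.

Next, find an antibody recognizing phosphorylated frog CENP-U/PBIP1, whose human counterpart Plk1 primes itself. Measure its shifted band per unit bait, relative to vehicle. Direct blockade should lower this only on wild-type bait, with input phosphorylation preserved.

Findings in human cells are mixed, so verify both partners' behavior in frog cells.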